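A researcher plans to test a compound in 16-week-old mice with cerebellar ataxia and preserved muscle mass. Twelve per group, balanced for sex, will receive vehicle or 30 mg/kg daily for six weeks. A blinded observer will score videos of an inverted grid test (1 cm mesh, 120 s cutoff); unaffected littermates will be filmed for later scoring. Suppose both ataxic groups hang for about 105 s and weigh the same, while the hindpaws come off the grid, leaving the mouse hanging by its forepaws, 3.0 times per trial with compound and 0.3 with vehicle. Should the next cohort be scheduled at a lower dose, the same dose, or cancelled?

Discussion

Start with what the count measures. Hindpaws can leave the grid because grip or placement fails, but also because a mouse is walking, turning or reaching down for a way off. An ataxic animal with good muscle can hook all four paws through a 1 cm mesh and stay still, earning a long hang and almost no releases. The tenfold difference therefore needs interpreting before it can set a dose.

Next, test whether the compound has caused weakness or sedation. Either should tend to shorten the hang, yet treated mice last as long as controls despite repeatedly carrying their whole weight on their forepaws. A mean of 105 s is close to the cutoff and could conceal a modest loss of endurance, but marked impairment is unlikely. Equal weights rule out a difference in load and give no sign of general toxicity, while sex balance and blinding make group composition and scorer bias poor explanations.

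Then consider what else the grid provokes. Being upside down prompts a capable mouse to move about and seek an exit, so the apparatus tests willingness to move as well as strength. Better coordination could turn a motionless clinger into an explorer that sometimes dangles and recovers. A stimulant effect could also raise the count, as could worse hindlimb placement. These possibilities survive, and the two averages cannot separate them.

The missing reference is already on film. If unaffected littermates also release their hindpaws several times while moving freely, the treated mice have shifted towards normal. If littermates rarely do so, and treated mice lose their footing without travelling further, harm becomes the better reading and the dose should fall.

Schedule the next cohort at the same 30 mg/kg. Before dosing begins, have the blinded observer score the littermate videos alongside both ataxic groups, recording movement around each release. I am moderately confident that the dose will stand, although these results alone do not establish benefit.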